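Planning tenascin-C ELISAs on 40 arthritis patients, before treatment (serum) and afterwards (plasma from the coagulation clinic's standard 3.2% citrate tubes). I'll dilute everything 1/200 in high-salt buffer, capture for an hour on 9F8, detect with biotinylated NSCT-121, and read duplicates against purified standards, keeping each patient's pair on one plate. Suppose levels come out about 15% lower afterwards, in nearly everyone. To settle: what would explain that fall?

Your two time points differ in collection tube as well as treatment, so I'd first ask whether a millilitre of each sample represents the same amount of the patient's circulating fluid. Reading against purified standards at a fixed dilution assumes that it does. Serum is essentially undiluted, but a standard citrate tube contains one part liquid anticoagulant to nine parts blood, and that liquid stays almost entirely outside the cells.

At a haematocrit of 40%, 9 mL of blood supplies 5.4 mL of plasma, which becomes 6.4 mL with the citrate. Every protein therefore reads at about 84% of its original concentration. Across haematocrits of 35 to 45%, the fall is roughly 15 to 17%, and underfilled tubes increase it. Your 1/200 dilution preserves that difference, and pairing on one plate cannot remove it.

Tube chemistry could also matter. Tenascin-C might be lost to the clot or a separator gel, but that would lower the baseline serum and make the later samples look higher. Heparin and EDTA aren't involved, and citrate falls to roughly 0.1 mM in your assay, where it is unlikely to disturb antibody binding appreciably.

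The likeliest explanation is therefore dilution by the citrate solution, which predicts both the size of the fall and its appearance in nearly everyone. You should not read it as a treatment response. Ideally, collect serum afterwards too. Otherwise, multiply each plasma result by 1 + 1/[9 × (1 − haematocrit)], with haematocrit as a fraction, which gives about 1.19 at 0.40. Check that correction using serum and citrate plasma from the same draw in a handful of patients, which will also reveal any clotting loss. I expect little or no fall to remain.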